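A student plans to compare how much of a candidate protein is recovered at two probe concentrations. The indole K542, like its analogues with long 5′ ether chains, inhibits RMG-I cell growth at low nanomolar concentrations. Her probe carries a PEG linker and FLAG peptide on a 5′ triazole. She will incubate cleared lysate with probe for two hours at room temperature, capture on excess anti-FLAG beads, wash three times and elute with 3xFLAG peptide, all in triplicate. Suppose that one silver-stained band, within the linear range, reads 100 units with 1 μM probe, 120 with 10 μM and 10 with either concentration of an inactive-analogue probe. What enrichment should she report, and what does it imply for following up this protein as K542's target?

Let's start with the ratios. Against the inactive probe, we have 100/10 at 1 μM and 120/10 at 10 μM. Subtracting background gives 90 and 110, so ten times more probe recovers only about a fifth more protein.

Could the linker block binding to the real target? It would have to cost a great deal of affinity to defeat micromolar probe when the parent acts at low nanomolar concentrations. Analogues with long 5′ chains remain potent, so we have good evidence that this position tolerates a tether, and the PEG holds the peptide away.

Could the plateau just mean that the beads are full? They are in excess, and the stain is in its linear range, so we can more reasonably attribute it to nearly saturating the available protein. Two concentrations followed by washes won't give us a binding constant, though.

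She should report 10-fold enrichment at 1 μM and 12-fold at 10 μM over the inactive analogue, with a 1.2-fold rise between concentrations. That makes this a good candidate to pursue. We would identify the band by mass spectrometry, compete it with free K542 using 1 μM probe, and then test direct binding and whether altering its expression shifts drug sensitivity, since recovery alone doesn't establish that it mediates growth inhibition.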